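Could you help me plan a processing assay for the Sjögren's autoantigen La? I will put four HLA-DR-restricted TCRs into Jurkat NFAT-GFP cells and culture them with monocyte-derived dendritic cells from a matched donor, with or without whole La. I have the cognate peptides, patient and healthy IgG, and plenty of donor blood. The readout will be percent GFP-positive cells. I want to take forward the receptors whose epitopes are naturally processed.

La is a self protein that your dendritic cells also make, so wells without added La may not be antigen-free. There is a precedent with Ro60: a DRB1*15:01-restricted Jurkat reporter can fire strongly on unloaded dendritic cells through HLA-DR. The cells' own Ro60 is a possible but unproven trigger. Whether La receptors do the same is unsettled, so check for it. Such a baseline could hide any rise on loading and cost you a good TCR.

1. Prepare dendritic cells, monocytes and PBMCs from the same donor, with unloaded wells for each. This matters most, as the weaker presenters may give you a quieter background.
2. Mix La with high-titer anti-La IgG for at least an hour, then dilute tenfold into culture to 2 µg/mL protein and 20 µg/mL IgG. These amounts come from Ro60, where immune complexes need far less antigen than free protein, so treat them as a starting point. Begin loading dendritic cells during overnight maturation.
3. Include an unrelated immune complex, La with healthy IgG, cognate peptide, reporter alone and an irrelevant TCR.
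4. Add anti-HLA-DR or its isotype at 10 µg/mL to both loaded and unloaded wells.
5. Culture 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs, and measure percent GFP-positive reporters.
6. Troubleshoot if reporter alone or the irrelevant TCR fires, peptide fails, or the signal resists blockade.

Read the unloaded wells first. Where dendritic cells are quiet, use their ordinary loaded-versus-unloaded comparison. Where their signal is high and blockable, keep any peptide-confirmed TCR. Blockade shows a need for HLA-DR without identifying La as the source.

For those receptors, call the epitope processed if loading gives a blockable rise over controls on a presenter that was quiet without antigen. If none is quiet, leave processing undecided and repeat with another matched donor.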